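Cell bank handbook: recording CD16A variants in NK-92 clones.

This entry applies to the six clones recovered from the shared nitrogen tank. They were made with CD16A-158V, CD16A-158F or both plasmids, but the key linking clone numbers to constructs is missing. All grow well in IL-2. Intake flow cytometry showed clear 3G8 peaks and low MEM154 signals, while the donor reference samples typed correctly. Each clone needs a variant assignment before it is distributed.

1. **Do not assign F from the intake staining.** NK-92 cells expressing V can also be MEM154-low. The likely reason is that they display far less CD16 than primary NK cells, often by one or two orders of magnitude. Correct donor typing does not establish that V is detectable on these clones.

2. **Document expression with 3G8.** Divide its geometric mean fluorescence by the isotype's. This is only a rough guide to density, because 3G8 somewhat favors V. Enter "CD16A-positive by 3G8; residue 158 undetermined" so that nobody inherits a guess.

3. **Make the assignment by sequencing.** Extract RNA, prepare cDNA, and amplify and sequence a region including residues 48 and 158 (158 is 176 in the precursor). A verified construct sequence is an alternative only when it can be traced to the clone, which is impossible without the key.

4. **Run two sequencing controls.** Parental NK-92 reveals any contribution from endogenous FCGR3A. Omitting reverse transcriptase reveals amplification from contaminating DNA.

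5. **Deep-sequence clones that may have received both plasmids.** The two variants need not be expressed equally, so record their proportions.

6. **Validate MEM154 before citing it.** Stain sequence-verified V and F NK-92 transfectants in the same run, with the same culture conditions and similar 3G8 intensity. Use MEM154, alone or relative to 3G8, only if this pair separates on repeated runs. Evidence on transfectants comes from one laboratory and supplies no cutoffs, so this local check is essential.

7. **Avoid indirect tie-breakers.** Resting cells overnight without IL-2 may raise 3G8 staining yet leave MEM154 weak on a V clone. Antibody-dependent killing can be similar for both variants at saturation, and any F deficit at lower doses varies with the target.

8. **Release each clone under its sequence result.** Low MEM154 staining is no reason to overturn a V call.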